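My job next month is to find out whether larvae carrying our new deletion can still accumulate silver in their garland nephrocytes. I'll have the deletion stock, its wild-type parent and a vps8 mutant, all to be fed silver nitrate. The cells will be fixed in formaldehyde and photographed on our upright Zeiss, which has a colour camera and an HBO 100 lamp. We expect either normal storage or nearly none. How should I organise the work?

My instinct is to keep anything containing silver away from UV. But shielded inclusions in fixed larval garland cells may be no more than yellowish, which is an awkward basis for saying that they're present or absent. Brief UV seems to turn them brown for good. I'm surer of the brown outcome than of the change itself or how long it lasts, and the outcome is what I need: obvious granules in wild type, hardly any in vps8.

So I'll make the exposure part of the protocol.

1. I'll put eggs of each stock on minimal medium (20 g yeast, 35 ml of 1.5% agar), with and without 0.005% AgNO3.
2. I'll dissect wandering third instars in PBS and give the cells 30 minutes in 4% formaldehyde in PBS at room temperature.
3. I'll search and focus in brightfield only, so that no slide gets a head start on its dose.
4. I'll open the HBO 100 shutter for a timed 10 seconds through DAPI set 49, always with the same optics. No sample is exempt, whether it is silver-free or apparently empty.
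5. I'll return to brightfield, capture several planes with the 40x/0.75 lens at locked camera settings, and merge them by focus stacking.

Step 4 deserves the most care. If I exposed the parent and skipped the deletion because there seemed to be nothing in it, I could be comparing treatments as well as genotypes.

Before the real slides, I'll image spare parental cells from each diet at 0, 10 and 20 cumulative seconds. The light might darken other lysosomal material, so the silver-free cells must remain free of brown granules for me to call the colour silver. Once that holds, I'll score the deletion as severely defective if it resembles vps8 after the shared exposure.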